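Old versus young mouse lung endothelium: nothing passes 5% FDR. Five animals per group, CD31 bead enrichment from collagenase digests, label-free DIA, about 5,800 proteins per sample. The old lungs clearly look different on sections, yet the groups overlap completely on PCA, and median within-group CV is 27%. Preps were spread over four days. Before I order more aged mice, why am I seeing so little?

My best bet is that preparation variability is burying a modest age effect. With a 27% CV and five mice per group, even 1.5-fold changes will struggle to survive correction across 5,800 proteins, and many aging changes are smaller.

First, color the PCA by prep day and run order. If day separates samples, include it in a limma model, provided both ages were represented across days. Next, check purity by plotting PECAM1 and CDH5 against CD45, EPCAM, collagens and hemoglobin. CD31 beads also capture leukocytes and platelets, and old lungs digest differently. If contaminants track the leading components, add thorough perfusion and CD45 depletion, or sort live CD31-positive, CD45-negative cells. Repeat injections of a pooled digest should give CVs around 10% or below, which would clear the instrument.

The histology may also reflect matrix, airspace and immune changes that your enrichment discards, while digestion may lose the most damaged endothelium. An endothelial costain would help locate the difference.

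If these checks find nothing and your digest is long, the cells' response to isolation may be blurring age differences. Fixing before digestion (0.1% paraformaldehyde, 2 hours, 4°C) limits that response in cartilage but may not suit lung, so check yield, CD31 capture and stress proteins such as HMOX1 on split lungs.

Before ordering, try ranked gene set analysis for coordinated small shifts, and pilot the revised prep on young mice, aiming for CVs below 20%. Then use eight to ten per group, with ages balanced within each day. Freeze a lobe from each so that whole-lung proteomics remains a fallback.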